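A hasty reader would reject a digest of the milk protein lactoferrin because it barely inhibits bacteria. Yet the heating customarily used to stop digestion can itself remove much of the potency. The best-known peptide withstands heat, while other active components possibly unfold or clump.

A blank lane on an antibody blot can mislead too. Warming a sample to just 37 °C can erase a very hydrophobic membrane protein's band, probably through aggregation, while control proteins look normal. In both cases, something hardy gives false reassurance about a temperature step.

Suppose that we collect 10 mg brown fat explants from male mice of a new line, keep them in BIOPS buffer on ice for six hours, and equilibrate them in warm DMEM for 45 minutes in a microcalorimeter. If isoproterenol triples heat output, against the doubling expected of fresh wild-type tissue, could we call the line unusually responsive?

Here again, temperature-treated material is standing in for fresh.

| Case | Treatment | Survives | Suffers |
|---|---|---|---|
| Digest | Heating | Known peptide | Overall potency |
| Blot | Warming | Controls | Target band |
| Fat | Ice | Stimulated heat | Basal heat |

We could not. By an unknown mechanism, this hold can halve basal output despite rewarming, which alone could explain the larger ratio. A vigorous response says nothing about whether the baseline survived.

Unlike the first two cases, this one calls for more warmth. Hold both mouse lines at 37 °C in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. On limited evidence, basal heat stays near fresh levels for six hours. Confirm that against newly cut explants, per gram, before comparing responses.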